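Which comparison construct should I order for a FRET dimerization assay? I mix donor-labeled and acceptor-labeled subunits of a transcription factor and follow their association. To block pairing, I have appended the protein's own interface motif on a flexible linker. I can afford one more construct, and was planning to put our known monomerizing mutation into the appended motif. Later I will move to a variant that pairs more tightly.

Order a scrambled tail with the same composition and linker, and with the contact residues out of register. A point-mutant tail is held beside an undamaged interface at high local concentration, so it could suppress FRET completely and make real blocking look artifactual.

Compare unfused, native-tail and scrambled-tail proteins at matched concentration and labeling. The block is specific if only the native tail lowers FRET. Repeat this for the tighter variant, which may also bind tails more strongly. The precedent is a single enzyme, so verify that your scramble matches unfused protein.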